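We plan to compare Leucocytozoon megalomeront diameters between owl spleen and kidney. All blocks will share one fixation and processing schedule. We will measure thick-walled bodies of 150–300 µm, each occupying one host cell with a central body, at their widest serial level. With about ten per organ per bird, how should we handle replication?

Best answer: Unequal shrinkage from different processing is the usual worry, but your shared schedule covers that.

Large walled objects also raise a question of identity, because a border can surround many small things and make them seem one. With Leucocytozoon, ordinary meronts inside a vessel can imitate a megalomeront, and actin staining plus lining cells, erythrocytes and branches are used to expose them. That confusion requires the wall and contents to be your only evidence. Each of your objects occupies a single cell with a central body, the enlarged host nucleus, which establishes it as a megalomeront.

Go ahead with the ordinary analysis. Treat the bird as the replicate, average the diameters within each organ, and compare spleen with kidney as paired values. Report the mean difference with its confidence interval, and favour extra birds over extra measurements per bird.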